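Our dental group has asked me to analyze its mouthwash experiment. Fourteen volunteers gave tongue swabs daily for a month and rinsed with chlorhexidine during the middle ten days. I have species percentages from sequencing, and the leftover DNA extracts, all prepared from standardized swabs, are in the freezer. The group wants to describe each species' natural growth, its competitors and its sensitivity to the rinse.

Those extracts matter most, because an antiseptic could change bacterial numbers enormously without percentages revealing it. I'll request total 16S qPCR, rescale the totals to average 1, and look for a variance approaching 1 or beyond.

In that range, a log-ratio Lotka-Volterra fit can give growth rates wholly at odds with an absolute fit. Competition terms tend to remain usable, and rinse effects are the sturdiest. I wouldn't guess that from the equation, where load scales only the interactions.

With totals available, I'll convert smoothed proportions into abundances. Daily log-ratio changes against a stable, ever-present species get regressed on earlier proportions and rinsing, and daily log-abundance changes on earlier abundances and rinsing. I'll tune ridge penalties for each coefficient type on excluded volunteers, subtract the reference from the absolute coefficients, and correlate each type separately. That tests whether a lightly supported rule from mouse guts carries over to tongues.

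If qPCR proves impossible, I'll report pronounced relative rinse effects, offer interactions cautiously, and make no claims about natural growth.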